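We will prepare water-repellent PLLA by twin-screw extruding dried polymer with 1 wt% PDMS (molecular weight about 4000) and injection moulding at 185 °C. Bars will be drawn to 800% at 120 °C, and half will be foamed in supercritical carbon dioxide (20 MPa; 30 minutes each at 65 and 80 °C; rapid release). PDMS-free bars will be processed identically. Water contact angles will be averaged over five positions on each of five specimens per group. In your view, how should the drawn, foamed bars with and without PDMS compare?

The comparison depends on what occupies the outermost nanometre or so of each bar. Smooth PLLA has a water contact angle of roughly 75 to 80°, whereas a silicone-covered surface reaches about 100 to 110°. Drawing and foaming add texture to both materials, which generally favours repellency more when the surface is already hydrophobic.

One concern is that PDMS is immiscible with PLLA and could leave patches. At 1 wt%, however, twin-screw mixing should produce dispersed droplets of roughly micrometre size, with little opportunity to coalesce. A millimetre-wide water drop averages over a great many such domains. Segregation would have to occur on the scale of the drop to mislead, and five positions per specimen would reveal it. Migration to the surface is itself how the additive works.

A second concern is that silicone of this molecular weight has appreciable solubility in carbon dioxide at 20 MPa, so exposed oil can be stripped during the hour of treatment. Buried droplets, though, must escape through highly oriented, crystalline PLLA, in which PDMS dissolves and diffuses poorly. A nanometre-thick surface film needs only about 1 mg per square metre, while each micrometre of blend depth holds roughly 12 mg. Foaming exposes fresh droplets whose oil can spread, and some dissolved oil redeposits on venting. Erasing the effect would require almost complete loss of accessible silicone, so partial weakening is more likely. The controls should be foamed separately in a clean vessel to avoid picking up silicone, and all bars measured at the same age.

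The drawn, foamed bars containing PDMS should therefore show the higher contact angle, plausibly by roughly 10 to 30°, although the exact gap depends on surface texture and retained oil. That difference would reflect both silicone at the surface and any change it causes in the foam structure.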